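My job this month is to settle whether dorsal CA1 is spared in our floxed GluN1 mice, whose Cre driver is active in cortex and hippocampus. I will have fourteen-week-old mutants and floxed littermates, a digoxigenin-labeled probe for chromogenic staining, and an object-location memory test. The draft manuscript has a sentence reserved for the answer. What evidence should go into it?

Even reassuring sections and good memory cannot fill that sentence. Both can accompany undetectable spontaneous NMDA currents in around half of adult CA1 pyramidal neurons. That comes from one line and probe, so I must find our own proportion. Patchy deletion hidden among stained cells is only a hypothesis.

I will patch coded slices from several fourteen-week-old mice per genotype, accepting that this readout has never been matched to another single-cell deletion assay. I need −77 mV and magnesium-free solution with 15 µM glycine, 12.5 µM gabazine, 1 µM CGP55845 and 100 µM ZD7288. Once spontaneous events are clear, I add 20 µM NBQX. Silence counts as negative, and surviving slow events abolished by 50 µM D-AP5 count as positive.

Silence could mean overlooked receptors, so negatives and controls also get evoked responses, with and without NBQX, before D-AP5. AMPA without the controls' NMDA response supports loss. Frequent negative controls would move me entirely to evoked currents.

If many mutant cells alone are negative, my sentence will give their fraction and confidence interval instead of "spared".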